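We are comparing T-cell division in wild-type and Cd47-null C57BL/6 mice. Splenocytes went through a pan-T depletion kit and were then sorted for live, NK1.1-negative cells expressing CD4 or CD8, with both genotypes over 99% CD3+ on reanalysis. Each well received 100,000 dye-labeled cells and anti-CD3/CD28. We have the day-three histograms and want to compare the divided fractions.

Start with how a histogram is built. Suppose a well holds N live cells at harvest, of which a fraction f are not T cells. If T and C are the divided fractions of T cells and other cells, the divided peaks contain N(1 − f)T + NfC cells. Dividing by N gives the observed fraction:

D = (1 − f)T + fC.

The error, D − T, is therefore f(C − T).

That term can matter when purification ends with a cocktail that removes NK cells through CD49b, CD11b and B220. Immature NK cells lacking those markers get through. CD47-deficient spleens supply more of them, and they divide more in stimulated knockout cultures, so both f and C depend on genotype.

Here, however, the cells were also sorted. Requiring CD4 or CD8 and excluding NK1.1 removed that population, and reanalysis confirmed equally pure products. With f near zero, D reduces to T, and equal cell counts mean equal T-cell inputs.

Proceed with the ordinary analysis. Gate live singlets, set the undivided peak from unstimulated cells, and compare divided fractions with each mouse as one replicate.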